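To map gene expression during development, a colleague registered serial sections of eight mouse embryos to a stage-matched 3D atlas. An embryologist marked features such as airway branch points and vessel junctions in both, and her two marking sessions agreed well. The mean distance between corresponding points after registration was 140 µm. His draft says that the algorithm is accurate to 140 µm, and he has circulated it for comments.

The draft attributes to the algorithm a distance that also contains the embryologist's error. Finding a 3D junction in separate sections is hard, and her contribution could be several times the software's. Agreement between sessions cannot exclude this, because she may favour the same wrong section each time.

The essential addition is to test both on a virtual embryo with a known mapping.

1. Keep about 20 of her atlas landmarks, spread throughout the body.
2. Section the atlas digitally at a typical oblique angle and the real spacing, dropping incomplete end slices.
3. Rotate and shift slices at random, initially by up to 2.5° and 10 pixels, adjusted to resemble the slides. Add nonrigid warps taken from the real registrations, vary the contrast and store all transforms.
4. Run the same registration, including its search for cutting angle and planes.
5. Ask her to mark the unregistered virtual series and several real embryos, selecting sections herself, without access to transforms or results.
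6. Write G for the true section-to-atlas mapping, T for the estimate, a for a landmark, s for its true location on the nearest section, and h for her mark. Verify that G(s) is within half a section interval of a.
7. Compute annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in 3D, multiplying by voxel size.

The revision should present these three distributions next to each embryo's distances, described as combined error. Real values near her simulated error suggest that the evaluation can resolve nothing finer. Much higher values call for checking overlays for misalignment or unclear anatomy. Subtraction would only give a noisy difference between unlike conditions.

He should also acknowledge that the virtual embryo favours the algorithm, having identical anatomy, no tears and representable warps. Evidence on how much annotators usually contribute is thin, so he needs this measurement for his own material.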